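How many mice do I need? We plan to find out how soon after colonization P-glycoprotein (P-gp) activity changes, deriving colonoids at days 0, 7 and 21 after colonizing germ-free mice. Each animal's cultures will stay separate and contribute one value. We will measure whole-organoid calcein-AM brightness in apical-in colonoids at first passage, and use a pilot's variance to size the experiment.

Best answer: Most people would worry about counting organoids as independent replicates, but one value per animal takes care of that.

What concerns me is that your cells must process the probe before you can see it, and you are changing their metabolism over time. Such a reading follows the processing as well as the activity of interest, and replication only makes the mixture more precise. Anti-androgen drugs, for instance, can raise a viability dye's signal in prostate cancer cultures without adding cells, apparently because each cell converts more dye.

In your design the converters are esterases. If they climb after colonization, you could obtain a convincing time course of "declining efflux" while the pump was actually increasing.

Colonization can induce carboxylesterases far more strongly than P-gp, though their responsibility for brighter colonoids is unproven. Apical-in cultures also pump into a lumen that you include in the measurement. No number of mice will make that brightness reveal the direction of change.

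Run the pilot on insert monolayers instead, checking barrier integrity and P-gp expression, since tissue differences may fade in culture. Measure rhodamine 123 permeability in both directions, with and without tariquidar. Calculate inhibitor-sensitive efflux for each mouse, and base your sample size on the between-animal variance of that quantity.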